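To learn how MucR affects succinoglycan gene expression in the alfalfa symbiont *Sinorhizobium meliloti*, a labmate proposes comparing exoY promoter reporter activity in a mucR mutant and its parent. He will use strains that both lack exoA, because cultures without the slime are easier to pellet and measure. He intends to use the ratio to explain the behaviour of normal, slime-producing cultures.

I would add the slime-producing pair. A shared deletion can change a regulator's apparent effect: in standing, calcium-supplemented *Vibrio fischeri* ES114, litR loss raises sypA reporter activity about twofold without sypQ and hardly at all with it. That does not establish the same for *Sinorhizobium*.

He should grow all four strains together under the conditions he wants to explain, include films and clumps, and compare replicate mutant-to-parent ratios. Close agreement justifies keeping the deletion. Otherwise he should report both, and favour the intact ratio only after verifying cell recovery, lysis and normalisation.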